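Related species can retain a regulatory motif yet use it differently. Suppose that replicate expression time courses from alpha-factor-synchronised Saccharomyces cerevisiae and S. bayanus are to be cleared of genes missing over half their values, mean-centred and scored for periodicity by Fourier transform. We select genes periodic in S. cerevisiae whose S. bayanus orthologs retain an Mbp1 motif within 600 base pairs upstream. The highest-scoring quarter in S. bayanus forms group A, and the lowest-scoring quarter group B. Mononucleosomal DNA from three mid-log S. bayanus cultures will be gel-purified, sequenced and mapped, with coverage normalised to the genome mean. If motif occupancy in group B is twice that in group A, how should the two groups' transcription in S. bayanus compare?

I'll follow the expression signal first. Transcript abundance is measured over time, poorly measured genes are dropped, and mean-centring discards each gene's average level. The Fourier score then keeps only the oscillation at the cell-cycle frequency. The groups therefore differ in periodicity by construction, while their average expression is left unknown. Could group B just be noisy or badly synchronised? Poor synchrony would affect both groups in the same cultures, and filtering and replicate courses limit the noise. A few faint or unusually stable transcripts may score low despite cyclic transcription, but I doubt that explains a whole quarter of genes whose orthologs visibly cycle.

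On the chromatin side, DNA must survive digestion, fall within the excised band and map. Small fragments protected only by Mbp1 are left behind, so coverage mainly reports nucleosomes. Nuclease preference for AT-rich DNA and loss of fragile nucleosomes can distort it, and scaling to the genome mean won't fix that. Still, both groups share the motif and the same digests, so a twofold artefact would need a substantial systematic difference in flanking sequence, which nothing here suggests.

The mid-log cultures also average over the cell cycle. That would blur a brief opening of the site, tending to shrink the contrast. A twofold difference thus most plausibly means that group B's motifs spend more time wrapped in nucleosomes, where the Mbp1-Swi6 complex has poorer access.

I expect group A to keep clear periodic transcription, typically peaking in late G1 around the G1/S transition, and group B to cycle weakly or not detectably despite retaining the motif. That fits nucleosomes masking the site in S. bayanus, although it doesn't establish cause. It doesn't imply that group B is silent or expressed at half the level, particularly since this complex also represses its targets outside G1.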